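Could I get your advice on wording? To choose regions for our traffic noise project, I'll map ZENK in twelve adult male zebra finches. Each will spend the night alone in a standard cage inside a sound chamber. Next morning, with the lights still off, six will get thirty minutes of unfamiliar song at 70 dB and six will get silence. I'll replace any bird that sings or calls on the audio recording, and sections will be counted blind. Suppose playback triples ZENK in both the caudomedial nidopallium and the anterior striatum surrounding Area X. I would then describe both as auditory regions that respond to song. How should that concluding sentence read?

What you will count is cells that recently made ZENK, whereas what you want to know is which regions process sound. Playback reaches the ear, but it can also change what the bird does, and ZENK accumulates from both over the half hour. It helps to ask what else could differ between your groups.

Singing is the obvious candidate, since it drives ZENK strongly in Area X, but replacing birds that vocalize deals with that. Overnight isolation lets yesterday's expression fade, and blind counting protects against your expectations. Six birds per group is reasonable for a threefold difference, so I would believe the increase itself.

A silent bird can still move, however. The striatum surrounding Area X belongs to circuitry active during movements such as hopping, and a standard cage leaves room for those. Darkness helps considerably, because finches usually sit still in it. Yet an unfamiliar male's song might rouse them to shuffle, turn or hop while the controls doze, and screening the audio for calls would not exclude this. Movement could then raise striatal ZENK in the playback group alone, without those cells processing song.

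The two regions therefore support different claims. The caudomedial nidopallium receives input from the primary auditory forebrain, so calling it auditory rests on anatomy as well as your counts. For the striatum, the label would rest on your counts alone. That matters for your project, because traffic noise might also make birds restless.

I would write: "Song playback tripled ZENK expression in the caudomedial nidopallium, consistent with its auditory role, and in the anterior striatum surrounding Area X, where the increase may reflect movement or arousal and does not establish an auditory function." Record infrared video so you can compare movement with the striatal counts. I am confident about the nidopallium, while movement remains an unproven risk for the striatum.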